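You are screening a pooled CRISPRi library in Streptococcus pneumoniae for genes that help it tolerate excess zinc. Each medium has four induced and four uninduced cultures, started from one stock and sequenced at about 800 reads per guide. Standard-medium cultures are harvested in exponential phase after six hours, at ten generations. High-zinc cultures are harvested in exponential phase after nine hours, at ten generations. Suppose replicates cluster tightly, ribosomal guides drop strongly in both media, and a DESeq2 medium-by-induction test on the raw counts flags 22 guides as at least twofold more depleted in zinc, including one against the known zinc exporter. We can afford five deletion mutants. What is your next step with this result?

The zinc cultures grew for nine hours and the standard cultures for six, so the first thing to work out is whether those extra hours could create hits. A guide becomes depleted as its carriers fall behind over successive doublings. Both sets completed ten generations and were harvested in exponential phase, so they had comparable opportunities for depletion, without stationary phase complicating either. Matching the hours would actually have made the comparison worse.

Might zinc change how well the knockdown works? Ribosomal guides drop strongly in both media, so repression operates in each. A general boost in zinc should also shift many guides against essential genes, whereas you have a short list containing the known exporter.

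Could some strains simply dislike zinc regardless of their guide? The uninduced cultures account for that, because the interaction test asks whether the effect of induction changes with the medium. A common stock removes starting differences, raw counts are the correct input for DESeq2, and 800 reads per guide with four tight replicates makes sampling noise a poor explanation.

What remains is the step from guide to gene. CRISPRi can silence downstream members of an operon, so a real hit may point to the neighbour of the gene that matters. Several of your 22 guides may also represent one locus. That affects how you spend five mutants, but gives no reason to repeat the screen.

I would go ahead with the deletions. Group the hits by operon, set aside the known exporter, and choose the likeliest gene from each of five loci with strong zinc-specific depletion and little cost in standard medium. Make the deletions in frame to spare their neighbours, compare growth with the parent in both media, and complement any mutant that proves zinc sensitive. I am confident the screen is sound, and I expect most of these candidates to hold up, though probably not all five.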